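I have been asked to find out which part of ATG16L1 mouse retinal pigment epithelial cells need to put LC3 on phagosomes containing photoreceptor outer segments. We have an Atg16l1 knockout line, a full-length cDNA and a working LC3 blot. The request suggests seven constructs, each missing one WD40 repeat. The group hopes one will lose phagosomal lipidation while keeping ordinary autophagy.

The natural first move is to clone all seven and see which fails. But I should expect them all to fail, in both pathways. The repeats close into one propeller, and breaking it does more harm than removing it. Canonical lipidation nearly vanishes, and FIP200 binding can disappear although its site remains.

I will use K490A to separate the pathways, after confirming the residue number in our mouse isoform. Beside it I need knockout cells and stable, expression-matched full-length and whole-domain deletion lines.

Even whole-domain removal may delay autophagy by hours and suppress resting turnover. I will therefore sample Torin1 responses at 0, 1, 3, 6, 12 and 24 hours, taking flux as loading-normalized LC3-II with bafilomycin minus that without. A separate pulse-chase will compare long-lived protein loss directly between untreated lines.

These expectations rest on limited HeLa evidence, and labs disagree about whole-domain removal. I will include one repeat deletion to check the pattern in our mouse cells before we abandon the series.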